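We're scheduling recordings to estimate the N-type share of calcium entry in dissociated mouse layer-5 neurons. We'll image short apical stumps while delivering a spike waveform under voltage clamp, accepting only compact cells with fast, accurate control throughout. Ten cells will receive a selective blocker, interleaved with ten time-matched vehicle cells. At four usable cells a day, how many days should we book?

Rundown is the obvious concern, and your time-matched cells will account for it.

The schedule would grow if the blocker also changed the step driving your signal, since you'd need further groups to separate two effects. That problem arises with endocytosis inhibitors, which can cut DNA particles' surface binding as well as their uptake. In freely firing layer-5 dendrites, N-type block can remove BK potassium channel activation, prolong the spike and increase calcium, while T-type blockers can lower the spike. Labs' results vary, so those experiments need a local voltage check and a retest under BK block.

All of this requires the cell to shape its own spike. Your amplifier imposes the same waveform whatever BK does, so ordinary subtraction holds. Book five days for the twenty cells, and calculate 1 − drug/control, corrected for the drift in vehicle.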